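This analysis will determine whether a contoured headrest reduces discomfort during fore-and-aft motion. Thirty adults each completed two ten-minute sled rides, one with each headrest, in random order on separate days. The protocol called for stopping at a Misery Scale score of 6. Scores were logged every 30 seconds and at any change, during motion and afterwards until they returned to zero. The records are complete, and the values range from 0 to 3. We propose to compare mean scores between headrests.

We first considered whether the stopping rule affects the analysis. It matters when sustained motion brings people to mild nausea, since retching or vomiting can then follow within seconds, and records that end at the threshold conceal it. Here the highest score was 3, and everyone was followed to full recovery. Nobody became nauseous, no ride was cut short, and there is no unobserved period in which an escalation could be hidden. The ordinary paired comparison therefore applies.

For each participant, we will average the scheduled ratings over each ten-minute ride and subtract the standard headrest value from the contoured one. We will report the mean difference with a 95% interval obtained by resampling participants. Because the scale is ordinal, we will also run a sign test on the paired peak scores. We will check for an order effect by comparing the differences between the two sequence groups.

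Adverse events will be reported as observed, with no nausea or vomiting. Our conclusions will cover rides of this length and intensity only.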